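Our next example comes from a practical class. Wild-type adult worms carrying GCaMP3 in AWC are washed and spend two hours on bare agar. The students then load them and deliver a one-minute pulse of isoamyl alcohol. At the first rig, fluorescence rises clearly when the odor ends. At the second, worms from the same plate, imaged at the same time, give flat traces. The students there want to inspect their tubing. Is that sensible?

Blaming feeding state here would send you after the wrong cause. Adults imaged straight from a lawn can lack this response entirely, but these have spent two hours without food, and their platemates respond. So yes, troubleshoot the rig as usual. Run dye through the lines, confirm that the stream switches at the nose, replace the odor solution, and check focus and exposure. Labs report mixed results on the feeding effect, so test fed against starved worms before dropping that wait from your own protocol. Today, start with the tubing.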